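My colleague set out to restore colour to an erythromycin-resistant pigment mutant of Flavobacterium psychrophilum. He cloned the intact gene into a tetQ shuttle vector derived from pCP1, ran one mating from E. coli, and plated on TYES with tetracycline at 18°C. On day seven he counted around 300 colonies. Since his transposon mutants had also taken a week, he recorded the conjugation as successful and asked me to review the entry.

The entry should read "transfer unverified." Recipients without any plasmid can form hundreds of colonies on this agar by day six or seven, which could account for his entire plate. The familiar timing offers no comfort, because the 5–7 days needed by erythromycin-selected mutants overlaps that background.

I would put his effort into rebuilding the vector, exchanging only the tetQ coding region for aac(6′)-aph(2″). Gentamicin selection at 10 µg/mL suits erythromycin-resistant mutants and should give real transconjugants in 3–4 days.

Evidence across strains is lacking, so he also needs a simultaneous mating with the empty donor, identical in cell numbers, plates and incubation. He should look daily, pick while that control has no colonies, restreak against the parent mutant, and extract plasmid. PCR off the first plate could simply amplify donor DNA.

He may screen his existing colonies meanwhile, but might find nothing. Zero positives among 30 random picks would only place the true fraction below about 3/30, or 10%, with 95% confidence. Adjusting mating conditions should wait until selection works.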